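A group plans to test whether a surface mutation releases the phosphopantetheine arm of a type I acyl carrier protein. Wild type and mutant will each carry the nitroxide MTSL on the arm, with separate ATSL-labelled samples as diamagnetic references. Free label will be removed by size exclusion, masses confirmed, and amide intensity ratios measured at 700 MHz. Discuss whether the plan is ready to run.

Model answer. The design takes one modified protein as the baseline for another, and adds a mutation on top. Modifications bring their own bulk and stickiness, so they can hide or exaggerate the effect under study. In Toxoplasma, a fluorescent tag for destroying a kinase can itself reduce gliding, probably because of its size. Against that damaged baseline, the kinase appears dispensable.

The vulnerable baselines here are the ATSL samples. Reading one component of a split reference peak would raise the ratio roughly twofold. If only the mutant's peaks split, the arm would falsely appear released. If only the wild type's did, a real release could be missed.

The references should therefore be changed first. Although ATSL is merely an acetylated analogue of MTSL, it can restrict the arm to two long-lived, probably surface-bound states. The most informative peaks then double, which mass spectrometry cannot detect. How many carrier proteins behave this way is unknown.

For each variant, the group should complete the paramagnetic measurements and then reduce that sample with fivefold excess ascorbic acid for two hours at 25 °C. After checking pH and full peak recovery, they should remeasure, compare with the same variant bearing an unloaded arm, and reject any reference with doubled peaks.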